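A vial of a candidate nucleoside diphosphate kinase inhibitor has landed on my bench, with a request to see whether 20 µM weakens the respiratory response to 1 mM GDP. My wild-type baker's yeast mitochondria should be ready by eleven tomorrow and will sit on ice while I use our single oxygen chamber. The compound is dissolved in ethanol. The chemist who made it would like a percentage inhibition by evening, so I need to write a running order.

The main thing is to keep my first GDP trace out of the comparison. A fresh preparation can respond about 2.3-fold once, then about 1.25-fold for five hours or more. That makes the first increment roughly five times the others. Three controls worth 5, 1 and 1 would average 2.3, so an inert compound scoring 1 would seem to inhibit by almost 60%. Randomizing would merely decide which group gets the 5.

My medium will have 2 mM magnesium and 10 mM phosphate, with no phosphorylation inhibitors. I will add 2 mM ATP before 5 mM succinate to steady the baseline, then add GDP. For every run I will note the time since isolation and subtract its own baseline from the rate after GDP.

Run one will be untreated, and I am committing now to reporting it by itself. Some 15–30 minutes later I will start ethanol runs, continuing until two in a row match within my usual repeatability. Only then will I begin blocks of ethanol, compound, compound, ethanol. The settled increment may be just 50 nmol O/min/mg, so its scatter will determine how many blocks I need. One extra ethanol run at the end will show whether the level held. If it did, those blocks give percentage inhibition as 100 × (1 − mean compound increment / mean ethanol increment).

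A small response alone will not make me discard the preparation. I can add 1 mM ADP after GDP, which on the plateau should bring respiration to about twice baseline. Oligomycin or carboxyatractyloside should abolish GDP stimulation, but that check goes last because residue in the chamber could imitate the drop.

These expectations rest on one laboratory's wild-type strain, and it is unknown whether elapsed time or run order matters. I need to see the plateau in my own traces, however long the tube has waited.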